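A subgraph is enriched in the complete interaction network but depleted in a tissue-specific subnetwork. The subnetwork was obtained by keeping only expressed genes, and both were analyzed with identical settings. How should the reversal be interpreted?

Read it first as a change in the baseline, and only after further testing as tissue biology. Each network is compared with randomized versions of itself, so identical settings still give different null models. Filtering by expression changes the degrees, density and modules, and a subgraph can go from enriched to depleted because its count fell faster than its expectation. Your subnetwork also inherits all its edges from the complete network, so it shows which genes are retained and cannot demonstrate rewiring in that tissue.

Start by comparing the observed count, random mean and standard deviation in both networks. Use raw counts, since many programs test concentration, the subgraph's share of all connected subgraphs of that size, which can shift because other patterns changed. Run each network with four seeds too, as successive edge-switched networks can stay similar and exaggerate significance, and increase the switches if the runs disagree. If the tissue counts are tiny, or the depletion fails multiple-testing correction, there may be little to explain. Otherwise, list the instances in the complete network and see which missing genes destroy them. Enrichment often comes from one complex or paralogue family contributing many overlapping instances, and losing it can expose depletion that was present elsewhere all along.

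The most useful control is to draw 200 to 1,000 random gene sets of the same size as your expressed set, matched for degree in the complete network. Extract each subnetwork, check that its edge count is comparable, and run the same analysis, including its own randomizations. Compare log ratios of observed to expected counts, since z-scores depend on network size. If these subsets often reverse too, subsampling is enough to explain your result. If the tissue lies in the extreme tail, its genes really do form that pattern unusually rarely.

In that case, repeat at a few expression cutoffs, such as 0.5, 1 and 5 TPM, and in other tissues. Depletion across most tissues points to a property of broadly expressed genes, whereas stable depletion in yours alone supports a tissue-specific claim. Before calling the pattern disfavoured, also check the subgraphs with one extra edge. Most programs count induced subgraphs, so an open pattern can look depleted simply because the retained genes sit in dense complexes and are counted under a more connected one.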